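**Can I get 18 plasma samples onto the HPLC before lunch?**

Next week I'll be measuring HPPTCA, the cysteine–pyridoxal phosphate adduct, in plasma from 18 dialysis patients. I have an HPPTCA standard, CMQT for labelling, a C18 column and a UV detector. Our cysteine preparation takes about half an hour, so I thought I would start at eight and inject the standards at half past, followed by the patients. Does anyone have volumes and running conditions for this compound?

**Best answer**

The HPPTCA peak from CMQT-labelled human plasma keeps growing for roughly five hours at room temperature after acid precipitation, and then holds steady for at least 48 hours. That makes this an afternoon run.

On your timetable, the standards would reach the column with much of their signal still undeveloped. The patient extracts would have had longer to react, and your shallow calibration line would make them read high. The reverse also happens: a fresh extract reads low against fully reacted standards. You can't use cysteine to judge readiness, since it is labelled before the acid is added and its peak hardly moves while HPPTCA climbs.

Here is what to do with every patient tube and every standard.

At room temperature, combine 50 µL plasma with 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Give the reduction 15 minutes. Mix in 10 µL of 0.1 M CMQT, and five minutes later add 10 µL of 3 M perchloric acid.

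**Now cap the tubes and keep them on the bench, unspun, for five hours.** The wait has to come after both label and acid. Letting untreated plasma sit out is no substitute.

Afterwards, spin for ten minutes at 4 °C and put the supernatants in vials. Run your C18 column with 0.1 M trichloroacetic acid at pH 1.7 and an acetonitrile gradient, and set the detector to 355 nm.

The two days of stability apply to the labelled product. Your unlabelled aqueous HPPTCA stock should stay dark at 4 °C and be used within four hours, so label the standards alongside the patients.

Start at eight as you intended, centrifuge at about half past one, and let the vials take their turn in an uncooled autosampler.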